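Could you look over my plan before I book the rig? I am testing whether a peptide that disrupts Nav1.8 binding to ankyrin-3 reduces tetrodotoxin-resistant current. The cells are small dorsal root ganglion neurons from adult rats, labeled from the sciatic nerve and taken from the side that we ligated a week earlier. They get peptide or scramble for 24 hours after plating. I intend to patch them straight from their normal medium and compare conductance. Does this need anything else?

Your currents come from surface channels, whose dependence on ankyrin-3 becomes measurable once a neuron is sensitized or injured. In cultures from uninjured animals, you would need cAMP stimulation just before recording, or an active peptide would look inert. Your cells come from a ligated nerve, so the injury already supplies that state.

Go ahead without added stimulation. Alternate peptide and scramble coverslips each day, and compensate series resistance carefully, because large adult currents produce voltage errors. Calculate conductance as peak current density divided by driving force, and compare the groups with adjustment for animal.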